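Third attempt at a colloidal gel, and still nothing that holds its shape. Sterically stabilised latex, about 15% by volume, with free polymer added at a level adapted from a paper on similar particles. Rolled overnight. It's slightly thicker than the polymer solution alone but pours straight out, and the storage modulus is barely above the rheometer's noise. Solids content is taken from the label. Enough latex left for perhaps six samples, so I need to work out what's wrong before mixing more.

My best bet is that the depletion attraction is too weak. A stable 15% latex should be slightly thicker than its polymer solution, just as you describe. Polymer levels transfer poorly between systems because the attraction depends on particle size, coil size and stabiliser thickness.

First, dry about 0.2 g of latex to constant weight. Labels usually give weight percent, so convert using the particle density and allow for dilution by the polymer stock. Also check your polymer's molecular weight against the paper's. With PEG-grafted latex, replacing 100 kDa PEG with 2 to 8 kDa can take tens of times more by mass, possibly because short coils slip into the grafted layer. If you made that kind of swap, return to the long polymer or run the trials below at 40 to 150 mg/mL instead, since the threshold varies with coating and loading.

Then spend one sample's worth on 100 to 200 µL trials at 1, 1.5, 2 and 3 times your current polymer concentration, keeping the latex at 15%. If it's aqueous, duplicate these with 10 to 50 mM salt, since residual charge can oppose the attraction, and include a control with salt alone. Mix, then leave them still overnight, because rolling breaks up the network.

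Look at them undiluted under a microscope. Separate, moving particles mean you need more attraction, so try a larger polymer if even the highest level fails. Clumps that don't connect mean you need more particles, so go to 25 to 30%. A frozen network means you have a gel.

Scale up the best one and let it rest in the rheometer for 30 to 60 minutes before measuring at about 0.1% strain. Even real depletion gels at 15% often pour, so holding a shape may need the higher loading anyway.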